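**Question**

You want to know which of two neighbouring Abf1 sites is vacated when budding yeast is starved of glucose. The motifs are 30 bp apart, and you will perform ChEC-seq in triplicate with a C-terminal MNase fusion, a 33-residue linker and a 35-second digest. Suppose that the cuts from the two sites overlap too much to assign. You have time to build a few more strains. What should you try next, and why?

**Model answer**

The signal comes from an enzyme on a leash, so its position reflects everything between the bound site and the enzyme. The engineered linker is only one segment of that path. Shortening it achieves little if the protein supplies a long flexible stretch of its own, and may stop the reaction if the protein holds the enzyme away from its substrate.

The obvious next strain, with less linker between Abf1 and MNase, would thus be wasted. Abf1 cuts essentially the same way with eight residues as with 33, as does Reb1, so the overlap would remain. Nor is the change harmless in general, since C-terminally tagged Rap1 loses detectable cleavage, probably for lack of reach.

Keep the 33 residues. First average the background-subtracted cuts around strong, isolated Abf1 motifs, all oriented alike, to learn what a single site produces. Then mutate each of the two motifs separately and see which cuts disappear, so that changes on starvation can be assigned. If a different pattern is still needed, move MNase to the N-terminus with the long linker. Switching ends changes Reb1's pattern, but its effect on Abf1 must be tested, beginning with a gel for calcium-dependent cutting.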